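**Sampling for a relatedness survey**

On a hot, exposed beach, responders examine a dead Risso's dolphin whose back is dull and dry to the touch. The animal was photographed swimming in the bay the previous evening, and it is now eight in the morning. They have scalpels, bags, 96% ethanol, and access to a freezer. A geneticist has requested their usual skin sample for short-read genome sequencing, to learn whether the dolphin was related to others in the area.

Score decomposition first, because the stage determines which tissue to trust. The scale runs from 1, just dead, to 5, mummified. An animal that was swimming last evening is at stage 1 or 2, so the requested skin is the right sample.

The choice changes in mummified carcasses, where long-weathered skin can give abundant but broken DNA, and a generous piece of deep muscle frozen without ethanol may provide longer fragments. Even there, findings differ between laboratories and need checking on the samples themselves. This dolphin has been dead for hours at most and has had no such weathering.

Proceed normally. Cut skin with a clean blade, and either immerse it in 96% ethanol or freeze it at −20 °C. Archive some muscle too if convenient. Digest the skin overnight and extract it, expecting good yield and purity.

As with any submission, view fragment size on a gel or automated instrument, since concentration does not show it. Send the extract once it meets the sequencing center's specifications for size, amount, and cleanliness.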